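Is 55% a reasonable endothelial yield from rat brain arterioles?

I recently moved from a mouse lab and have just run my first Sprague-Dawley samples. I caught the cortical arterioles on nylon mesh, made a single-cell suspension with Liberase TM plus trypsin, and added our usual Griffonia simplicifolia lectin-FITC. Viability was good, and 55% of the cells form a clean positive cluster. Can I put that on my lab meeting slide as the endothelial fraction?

Best answer: That cluster is probably smooth muscle, so label it "lectin-positive, presumptive vascular smooth muscle." Your mouse experience misleads you here. After this digestion of rat arterioles, the lectin stains muscle cells, typically a little over half the suspension, and the CD31-positive endothelial cells sit among your negatives. Use anti-CD31 to get the number you wanted. Other labs report mixed experiences, so run lectin-FITC and anti-CD31-PE together before presenting. You should see two separate stained clusters. If there are lots of double positives, you can't name the cells from lectin alone.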